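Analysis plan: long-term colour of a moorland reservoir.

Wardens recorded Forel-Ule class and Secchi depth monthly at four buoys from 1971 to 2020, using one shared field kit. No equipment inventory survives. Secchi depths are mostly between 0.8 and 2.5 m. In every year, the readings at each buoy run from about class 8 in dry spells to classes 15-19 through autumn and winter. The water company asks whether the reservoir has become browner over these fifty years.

Choice of period. Old colour records can show false browning when early observers carried only the Forel tubes (1-11) and their successors added the Ule tubes (12-21). The sign is a run of years in which turbid water almost never scores above 11. Here, classes 15-19 occur at every buoy in every year, so the Ule tubes were in use from the outset. We will run an ordinary trend analysis on all fifty years.

Procedure.

1. We will remove duplicate entries and set any class outside 1-21 to missing. Unusual values will be checked against the field sheets where possible and retained unless they are evident errors.

2. We will tabulate visits and blanks by buoy, month and year, so that readers can see any gaps in coverage.

3. We will plot each buoy's classes over time, together with annual medians, to show whether any change is gradual, abrupt or reversing.

4. We will apply a seasonal Kendall test at each buoy, comparing each calendar month only with the same month in other years. A rank test suits these ordered classes. The variance will be corrected for ties and for serial dependence, and the four p-values will be adjusted by Holm's method.

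5. We will describe the size of any change using the median class and interquartile range for each decade, since heavily tied data can give a Sen slope of zero despite a real shift.

6. We will test Secchi depth in the same way as supporting information. Colour and transparency need not move together, so disagreement alone will not invalidate either result.

Reporting. We will give the direction, size and statistical significance of the change at each buoy for 1971-2020. A significant rise in class will be reported as browning, with no period excluded on equipment grounds.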